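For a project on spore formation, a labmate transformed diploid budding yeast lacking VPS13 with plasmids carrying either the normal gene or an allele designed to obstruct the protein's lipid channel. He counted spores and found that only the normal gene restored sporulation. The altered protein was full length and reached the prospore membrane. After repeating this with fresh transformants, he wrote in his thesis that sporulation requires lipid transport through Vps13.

His controls show that the altered residues do something beyond delivering Vps13 to the prospore membrane. However, a bridge-like protein must also hold a second membrane, and neither the blot nor the images test that. Fresh transformants simply reproduce the ambiguity. The concern comes from sparse in vitro evidence that ATG2A transfer mutants can be poor tethers. Whether his Vps13 allele behaves similarly needs checking.

Unless suitable measurements already exist for this allele, he should purify both versions and quantify fluorescent liposome binding to membrane-bearing beads. He needs a range of protein amounts extending below saturation, plus a blank without protein. He should then compare transfer with equivalent lipids, vesicle sizes and partners. Transfer measurements alone would be insufficient, as they also fall when tethering weakens.

Selective loss of transfer would justify his sentence. If tethering suffers too, or purification proves impractical, the thesis should read: "The sporulation defect is compatible with a requirement for lipid transport, but reduced membrane tethering has not been ruled out."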